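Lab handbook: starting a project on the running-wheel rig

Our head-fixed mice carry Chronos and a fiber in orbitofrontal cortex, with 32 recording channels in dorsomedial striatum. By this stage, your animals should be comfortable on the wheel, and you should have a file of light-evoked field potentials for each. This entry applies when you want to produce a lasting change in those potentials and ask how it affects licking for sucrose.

1. **Pilot several protocols before committing.** Slice recipes work in some awake preparations and fail in others. In ours, expect theta-burst and 5 Hz to resemble controls, and prolonged 60 Hz to cause strong depression. The evidence is slim and labs get differing results, so confirm this yourself.

2. **Always run time-matched mice with test pulses only.** Without them, drift can pass for plasticity.

3. **Set power, then record a 30-minute baseline.** Use 15 ms pulses at 0.2 Hz and about 8–30 mW. Later power adjustments would change the response themselves.

4. **Give one protocol, then test for another 30 minutes.** Use 60 Hz for five minutes, 5 Hz for 15 minutes, or ten theta-burst trains (each has ten bursts at about 10 Hz, with four 50 Hz pulses per burst). Similar pulse frequencies do not make protocols interchangeable, because dose and pattern also differ.

5. **Measure peak-to-peak amplitude for 100 ms after each pulse.** Keep channels where this significantly exceeds the preceding 100 ms during baseline, since the rest contribute mostly noise.

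6. **Calculate 100 × amplitude / mean baseline amplitude in one-minute bins.** Subtract the control change from the stimulated change to isolate what induction added.

7. **Average channels per mouse and report a confidence interval.** Channels are correlated, so pooling them exaggerates significance.

8. **Challenge any null result.** Check evoked spiking, then use sustained 60 Hz for depression or 20 mg/kg intraperitoneal cocaine for acute enhancement. This separates an ineffective protocol from a response that cannot move.

9. **Log wheel speed.** Mice can run faster during 60 Hz stimulation and slower afterward, complicating behavioral comparisons.

10. **Claim only a change in the evoked response over the time recorded.** Field potentials also reflect cortical excitability, and delayed effects remain possible. Repeat the pilot if you switch to terminal stimulation or repeated sessions.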